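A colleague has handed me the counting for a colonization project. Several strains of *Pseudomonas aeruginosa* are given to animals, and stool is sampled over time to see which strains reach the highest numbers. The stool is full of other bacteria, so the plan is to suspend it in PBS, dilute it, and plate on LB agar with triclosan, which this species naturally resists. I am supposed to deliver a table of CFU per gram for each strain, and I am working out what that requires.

These numbers arise when a cell sits in diluent, lands on agar, and manages to grow into a colony. I only see cells that get through the whole sequence. PBS alone is harmless to the count, and so is triclosan alone, but about 30 minutes in PBS followed by LB-triclosan can keep many viable cells from growing. Cultures may lose a quarter to three quarters of their colonies, and fecal counts can be off by an order of magnitude. Some strains escape, so I could report a colonization difference that does not exist. Since crowding appears to alter the loss, I cannot scale it away afterward.

My main decision is therefore the pairing of liquid and agar. I will keep PBS and select on Vogel–Bonner minimal (VBM) agar with no triclosan, which relies on metabolism instead. If I had to use triclosan, I would switch every wash, homogenization and dilution to LB broth and work fast with chilled tubes. That route still needs validating for stool.

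First, I will test the pairing, because the evidence is narrow and nobody knows the mechanism. Three independent cultures of every strain will go through both LB and PBS at my real timing and temperature, then onto plain LB and the selective agars. Selective counts divided by plain counts should be close to one for the pairing I adopt. A control that never touches PBS would hide the problem.

Next, I will plate stool from uninoculated animals to see that the background stays down.

For the real samples, I will weigh each pellet, homogenize it in 1 mL, carry 20 µL into 180 µL down the series, and plate several dilutions. Each should give about a tenth as many colonies as the last. A sudden collapse on triclosan would send me back to VBM.

Finally, I will fill in the table using CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).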